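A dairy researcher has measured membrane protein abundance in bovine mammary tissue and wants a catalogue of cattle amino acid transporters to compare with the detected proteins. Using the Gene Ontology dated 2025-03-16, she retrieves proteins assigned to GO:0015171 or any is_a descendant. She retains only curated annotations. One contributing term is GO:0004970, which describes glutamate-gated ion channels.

**Does GO:0004970 belong in her catalogue?**

No. Glutamate opens these channels, but inorganic ions are what cross the membrane. The ontology has misplaced the term.

**Why did requiring curation fail to exclude it?**

The proteins really are channels, so their annotations pass. The error is in an is_a link, which evidence codes do not assess.

**How should she rebuild the catalogue?**

She should check every contributing term's definition for amino acid transport, remove misplaced terms such as GO:0004970 with their descendants, and only then retrieve proteins directly annotated to the remainder.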